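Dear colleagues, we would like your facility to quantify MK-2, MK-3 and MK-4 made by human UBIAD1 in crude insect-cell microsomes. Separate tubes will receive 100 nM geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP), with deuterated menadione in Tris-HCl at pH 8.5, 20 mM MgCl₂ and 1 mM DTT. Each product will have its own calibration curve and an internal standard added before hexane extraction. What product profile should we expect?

Thank you for the details. Unequal recovery of short and long products would be the usual concern, but your separate standards take care of that.

I am more interested in the use of one additive concentration for three substrates. A common buffer is neutral only if all the reactions respond to it alike. If an ingredient speeds one and slows another, the ranking describes the recipe as well as the enzyme.

Here that ingredient is the 20 mM MgCl₂. Expect a profile tilted toward MK-2 and MK-3, with less MK-4 than these microsomes could make. You might then credit UBIAD1 with a stronger taste for short donors than it would show in another buffer.

Although UbiA-family enzymes generally need magnesium, microsomal UBIAD1 can make the most MK-4 from GGPP when none is added, while its GPP and FPP reactions improve up to 30 mM. The reason is unproven, and results vary between labs, so I cannot give you the size of the tilt.

Please send us a pilot first, with each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Check the pH optimum too, which should be near 8.5–9.0 but can differ in other preparations. For the main run, supplement only the donors that gain, and include a shared-buffer set alongside these individual optima. We will report both profiles with their magnesium concentrations.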